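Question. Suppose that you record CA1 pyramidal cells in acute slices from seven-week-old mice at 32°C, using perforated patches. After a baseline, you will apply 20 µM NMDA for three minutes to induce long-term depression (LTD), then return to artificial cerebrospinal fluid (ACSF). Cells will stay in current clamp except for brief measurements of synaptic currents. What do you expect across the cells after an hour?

Model answer. Dialysis of the cell's plasticity machinery is the familiar worry, but perforated patches largely prevent it.

More important is that the stimulus is ended only by dilution, while the response can reinforce itself. A drug leaves tissue gradually, and if the response makes the remaining drug more effective, stopping delivery may not stop the response.

Here, NMDA probably lingers while depolarization relieves the receptors' magnesium block, sustaining the current. I therefore expect depression in cells that recover, but also some cells that never repolarize, in a proportion that I cannot predict. Discarding those could leave an average that describes only resistant neurons.

In young adult slices, even this brief dose can irreversibly depolarize neurons when washout alone follows it. I would switch directly from NMDA to a primed line of the antagonist APV, at 100 µM for five minutes, and then return to ACSF. Throughout, the ACSF should contain 1.3 mM magnesium and 1 mM ascorbate, which reportedly improve cell health. LTD survives this chase, so I would expect resting potentials near baseline and synaptic currents about 30% smaller at one hour.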